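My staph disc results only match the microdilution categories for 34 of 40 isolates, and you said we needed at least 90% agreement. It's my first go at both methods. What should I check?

On a first attempt, my best bet is inoculum or endpoint reading. You are at 85%, only two isolates short, so start by listing the six mismatches with their drug, zone and MIC. Check for copying errors and that you used the right species breakpoints from the same standard, since S. aureus and other staphylococci often differ.

If the mismatches mostly run one way, suspect inoculum, because too much looks resistant and too little looks susceptible. Use a fresh 0.5 McFarland suspension within 15 minutes, and dilute it to a final 5 × 10⁵ CFU/mL for microdilution, which is the easier step to get wrong. If they involve one drug, check its discs, dilutions and reading rules. Wild disagreements suggest a mixed culture or swap, while results within a millimetre or two and one dilution of the breakpoints may be ordinary variation.

Repeat the six and a few that agreed, running both methods from one suspension with a purity plate. Include S. aureus ATCC 29213 (plus ATCC 25923 for CLSI discs), as an out-of-range control shows which method is off. Have someone experienced read them independently.

Keep the original results alongside the repeats. If you find a technique fault, fix it and rerun the full set. If clear mismatches persist, send those isolates for reference MICs.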